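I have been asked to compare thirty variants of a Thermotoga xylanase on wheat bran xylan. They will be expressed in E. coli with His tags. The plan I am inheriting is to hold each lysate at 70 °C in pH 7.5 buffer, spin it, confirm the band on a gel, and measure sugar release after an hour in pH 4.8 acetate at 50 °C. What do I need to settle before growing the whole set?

The usual move is to trust a strong band after heating, but that only shows solubility at pH 7.5. A heat-enriched archaeal reductase preparation can largely precipitate on acidification. That rests on a passing observation, and heating may not be the cause. For my xylanase it is only a risk, so I will spend a few hours checking.

I will split one clarified aliquot, bring half into the assay acetate at pH 4.8, and dilute the rest equally at pH 7.5. After an hour at 50 °C, I will spin both, run supernatants and pellets on SDS-PAGE, and test the acidic supernatant on a known xylan substrate. Cloudiness alone won't tell me much, since it could be host material.

If the xylanase pellets only in acid, I will try unheated metal-affinity purification and switch if that preparation stays soluble. If that pellets too, or my neutral control does, I will change the pH, salt or enzyme concentration. If it stays soluble and active, I will keep the heating and spin out any host precipitate.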